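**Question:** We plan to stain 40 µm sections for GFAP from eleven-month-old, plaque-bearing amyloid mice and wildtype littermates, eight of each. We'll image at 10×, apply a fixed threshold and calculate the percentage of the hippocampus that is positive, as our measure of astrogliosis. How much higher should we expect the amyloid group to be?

**Best answer:** Your percentage merges territories that needn't respond alike. When one part of a total rises and another falls, you see only the balance. Crawling worms offer an example: they can undulate more while turning less, so that overall bending barely registers the change of gait.

In your sections, astrocytes beside plaques form GFAP-rich clusters, while those farther away may lose GFAP. Whole-hippocampus coverage can therefore understate obvious focal astrogliosis, or even drop below wildtype. Labs differ, and most report an increase, so check the direction in your own mice.

Measure clustered coverage as well. Run ImageJ's Analyze Particles on the same thresholded mask, keeping objects of at least 1400 µm², and divide the retained area by the region's area. Confirm on pilot images that this cutoff drops most lone astrocytes and keeps clusters, then fix it. Report both coverages for the whole hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare, since they can move in opposite directions.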